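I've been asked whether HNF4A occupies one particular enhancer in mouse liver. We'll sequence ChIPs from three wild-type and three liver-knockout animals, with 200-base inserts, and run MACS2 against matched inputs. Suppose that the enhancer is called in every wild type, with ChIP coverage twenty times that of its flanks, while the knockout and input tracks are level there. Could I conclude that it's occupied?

The call borrows its baseline from another library, and a borrowed baseline that runs low can make noise significant. That's probably how input can swell a MACS2 list with peaks that barely clear their surroundings. If I were counting sites or listing target genes, I'd compare runs with and without it, and inspect the additions.

Our lists may well contain such peaks. But my question concerns one locus, and its twentyfold rise would be measured within the ChIP itself, where no choice of control could create it. Its disappearance in the knockouts would tie it to HNF4A. Thousands of doubtful calls elsewhere would change neither observation.

I'll run MACS2 with the inputs as planned and, given that result, report the enhancer as occupied, showing the coverage tracks.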